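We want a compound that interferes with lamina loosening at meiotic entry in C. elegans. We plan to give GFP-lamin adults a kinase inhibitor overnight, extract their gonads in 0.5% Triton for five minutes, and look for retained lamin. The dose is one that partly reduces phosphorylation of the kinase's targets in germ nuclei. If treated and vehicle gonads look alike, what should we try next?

Best answer: Most people would blame uptake, but your dose already acts in germ nuclei.

I would question pairing a partial block with such a forceful test. When leftover activity is enough for a full response, real inhibition disappears from view. Likewise, heavy interferon stimulation can hide a kinase's effect on the protein coating of parasite vacuoles, possibly because there is protein to spare. Your remaining phosphorylation might let Triton strip lamin normally, and you could discard a useful compound.

Extraction can miss partial defects: a two-site lamin mutant extracts normally, yet largely fails to shift lamin inward. So try unextracted gonads before changing drugs. In single equatorial confocal planes, divide rim by interior intensity, subtracting background from both. For each gonad, divide the transition-zone mean by the mitotic mean. Vehicle should give less than 1, and a rise toward 1 would reveal the interference you want.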